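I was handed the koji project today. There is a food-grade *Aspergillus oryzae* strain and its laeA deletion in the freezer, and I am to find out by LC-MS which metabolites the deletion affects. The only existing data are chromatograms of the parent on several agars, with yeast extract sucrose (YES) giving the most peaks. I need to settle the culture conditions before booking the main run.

Parent-only data cannot tell me where LaeA is needed. In *A. niger*, YES lets mutants keep making asperrubrol, atromentin and JBIR86, which they lose on Czapek yeast autolysate (CYA) agar. My most productive plate might similarly erase the difference I am after.

I don't know that koji behaves this way, so I will pilot both strains on YES and CYA. For the main run, I will take the medium where the parent produces well and the deletion shows clear losses, even if that costs a few peaks.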